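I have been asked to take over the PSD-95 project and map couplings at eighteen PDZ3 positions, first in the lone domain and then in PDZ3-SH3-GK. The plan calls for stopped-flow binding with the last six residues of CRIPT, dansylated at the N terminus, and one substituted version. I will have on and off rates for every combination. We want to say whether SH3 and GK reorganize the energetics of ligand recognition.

That claim is broader than one fragment can support. With the dansylated six-residue peptide, these constructs give couplings of largely opposite sign. With fifteen native residues, couplings generally weaken and the maps look more alike, although some differences survive. Mutating another position in the short peptide would miss this, so I need both lengths, even if their affinities match.

First, I'll order the last six and last fifteen residues, each with and without glutamine changed to norvaline at P-3. Threonine to aminobutyrate at P-2 would make the longer peptide too fast for stopped flow. I'll book twice the instrument time.

Next, I'll run identical cycles in both constructs, taking Kd = koff/kon. For biphasic traces, both constants must belong to one conformation, and pairing the fast phases is workable in PDZ3-SH3-GK. The longer peptide may blend conformations that the shorter resolves.

Each coupling is RT ln[(Kd with both changes × Kd with neither)/(Kd with the protein change × Kd with the peptide change)]. At each length, I'll subtract isolated from multidomain couplings, propagate errors and replicate several complete cycles. With errors near 0.1 kcal/mol per coupling, differences under about 0.3 won't convince me.

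Whether the extra residues or the displaced dye causes the length effect is unsettled. If we need the cause, I'll take the cycle and construct that change most and replicate them by equilibrium competition, using dansylated and N-acetylated peptides of both lengths. If the labeled pair no longer differs, the check is inconclusive. Otherwise, a similar gap without dye points to the residues, and I'll report length dependence. A gap that shrinks beyond error points to the dye, and I'll remap without it.

I'll attribute to SH3-GK the differences that persist at both lengths, for these ligands, and won't generalize the others. All four dansylated peptides go on the first order.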